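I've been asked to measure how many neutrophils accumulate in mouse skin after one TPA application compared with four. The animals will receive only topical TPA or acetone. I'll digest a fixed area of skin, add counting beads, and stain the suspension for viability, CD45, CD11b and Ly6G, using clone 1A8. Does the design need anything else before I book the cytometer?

Seeing 1A8 beside TPA reminds me that the murinized version, injected to deplete neutrophils in this model, also raises blood monocyte counts. That calls for counting both populations and, if monocytes climb, repeating with rat 1A8.

Here the antibody only meets cells after harvest. It cannot alter a mouse's monocyte numbers, and no earlier dose will be masking Ly6G. Ordinary staining answers the question.

I'll gate live cells positive for CD45, CD11b and Ly6G, use the beads to calculate neutrophils per square centimeter, and book the cytometer as planned.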